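How do you choose a setting when too much looks like too little? In making porous polymer particles, a solvent mixture is dispersed in water. Large pores form only within a narrow range of mixing ratios, possibly because droplets must harden neither too fast nor too slowly. Failure at one ratio cannot tell you which way to move.

**Exercise**

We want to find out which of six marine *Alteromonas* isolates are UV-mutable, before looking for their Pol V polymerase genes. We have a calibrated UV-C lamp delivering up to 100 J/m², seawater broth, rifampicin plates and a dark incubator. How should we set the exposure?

**Solution**

We must choose the strength of a step whose best level is unknown. Such steps can have a productive window, beyond which losses outrun gains. Dose here matches the mixing ratio, and mutant frequency matches pore size. Using full output might make mutable isolates appear negative.

In pseudomonads, 100 J/m² can hide induction that is obvious at 5 J/m², probably by excessive killing, even in strains with several Pol V operons. That is only a suspicion for *Alteromonas*, so compare 0, 2, 5, 10, 20 and 100 J/m². Measure survival at once and mutant frequency after overnight regrowth. Go lower if the smallest dose responds best or kills heavily, and never drop an isolate from the gene search because of a high-dose negative alone.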